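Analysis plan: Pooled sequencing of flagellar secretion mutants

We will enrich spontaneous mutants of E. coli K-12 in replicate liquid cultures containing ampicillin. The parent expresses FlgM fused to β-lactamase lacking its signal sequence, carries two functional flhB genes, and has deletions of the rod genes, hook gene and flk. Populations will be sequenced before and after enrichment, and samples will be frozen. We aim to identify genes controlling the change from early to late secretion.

The standard analysis calls enriched genes switch regulators, but ampicillin rewards every route into the periplasm. With recessive flhB mutants covered, secY (prl) variants exporting unchanged reporter through Sec may rival flagellar mutants in number. Their share in E. coli pools is uncertain.

We will therefore recover clones for each enriched allele, delete fliP, and exclude those retaining resistance. Remaining fliQ, fliP and fliR variants will be treated as candidate partial pore defects and tested by deleting fliK. Loss of resistance will indicate FliK-triggered switching, without implying any structure for FliK to measure.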